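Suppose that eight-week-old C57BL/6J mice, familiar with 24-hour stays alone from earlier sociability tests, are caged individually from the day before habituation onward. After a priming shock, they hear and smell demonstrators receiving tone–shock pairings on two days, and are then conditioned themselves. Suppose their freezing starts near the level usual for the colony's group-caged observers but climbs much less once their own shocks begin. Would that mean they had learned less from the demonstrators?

These mice will have spent about two days alone, after repeated earlier isolations. In young C57BL/6J observers, that lowers freezing, mainly during direct conditioning.

To see what can be inferred, write freezing in those trials as F = D + W. Here D is what direct conditioning alone produces, and W is the addition from witnessing shocks. Isolation might lower either term, so a smaller F cannot establish a smaller W. The initial tone-only responses are the cleaner measure of socially acquired fear and should be scored separately.

Two unknowns require two measurements. Mice that witness only tones give D, and subtracting their mean from that of shock witnesses gives W. To get both under each housing condition, randomize cages from one cohort to group or single housing, give all clean cages 24 hours before habituation, and run them together below ceiling freezing. A drop mainly in shock witnesses means W fell. Equal drops mean a general effect.

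Both answers lead to the same routine: house observers with their cagemates, and separate them only briefly for procedures.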